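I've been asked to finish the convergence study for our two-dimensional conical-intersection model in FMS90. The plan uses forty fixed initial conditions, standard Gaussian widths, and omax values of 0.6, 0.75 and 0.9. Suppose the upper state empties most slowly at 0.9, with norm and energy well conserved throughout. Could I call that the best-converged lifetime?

That reading assumes that a higher setting only ever admits more. But when one number is a floor in one test and a ceiling in another, moving it just trades one kind of rejection for the other, and neither end approaches completeness.

Here the candidates are child basis functions. At 0.9 the duplicate test is lenient, but few children resemble their parents closely enough to be created. Population lacks routes downward, so I would be reporting too long a lifetime. Conservation can't expose functions that were never added.

So no. Parent-child overlap must exceed omax at the spawning point, while the back-propagated child's overlap with existing functions must fall below it. Both 0.9 and 0.1 can block useful spawns. I'll run the same forty conditions at 0.4, 0.5 and 0.6, report from that range, and keep the probable artifact at 0.9 out of my error bar.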